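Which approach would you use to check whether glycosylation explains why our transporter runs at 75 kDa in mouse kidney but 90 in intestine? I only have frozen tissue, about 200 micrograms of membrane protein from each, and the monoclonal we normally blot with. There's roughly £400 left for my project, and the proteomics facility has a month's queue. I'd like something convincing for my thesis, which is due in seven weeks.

I'd digest both with PNGase F and blot them side by side, which takes under a week and fits your budget.

1. Denature 40 µg of each in 0.5% SDS and 40 mM DTT with protease inhibitors at 37 °C for 30 minutes. Boiling aggregates transporters.
2. Add reaction buffer and 1% NP-40, then split into mock and enzyme tubes.
3. Digest with 1 µl of enzyme for three hours at 37 °C, blot, and repeat twice.

If both collapse to the same size, N-glycosylation explains the difference. If a gap remains, digest your remaining material overnight, reprobing for a known glycoprotein to confirm completion. A persistent gap suggests O-glycans, splicing or cleavage, and RT-PCR on your tissue checks splicing cheaply. I'd skip proteomics on this deadline.

If only the digested lanes are blank, reprobe with an antibody against another region before repeating. PNGase F converts glycosylated asparagine to aspartate, which may spoil an epitope spanning that site.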